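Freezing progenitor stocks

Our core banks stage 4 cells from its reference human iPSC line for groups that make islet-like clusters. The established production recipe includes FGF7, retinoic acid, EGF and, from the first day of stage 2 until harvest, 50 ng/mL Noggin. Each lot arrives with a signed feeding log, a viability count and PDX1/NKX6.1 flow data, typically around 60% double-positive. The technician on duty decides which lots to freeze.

Noggin is present throughout stages 2–4 in this recipe, so the ordinary two-marker release test is appropriate. Double-positive counts become suspect when progenitors are made without a BMP inhibitor, because the counted cells may co-express intestinal genes such as CDX2 and differentiate poorly. These lots have had sustained inhibition and need no additional workup for that problem.

1. File the feeding log with the lot record, so that users can trace how their cells were made.
2. Gate live single cells and place the PDX1 and NKX6.1 boundaries using the negative control. Dead cells and doublets can otherwise raise the apparent percentage.
3. Compare double-positivity and viability with the core's existing limits. Those limits apply because the line and recipe are the ones for which they were set.
4. Freeze passing lots on the day of harvest, since extra time in culture can change the population you have just measured.
5. Record the percentage and viable cell number for each vial, so that recipients can plan their usual endocrine induction.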